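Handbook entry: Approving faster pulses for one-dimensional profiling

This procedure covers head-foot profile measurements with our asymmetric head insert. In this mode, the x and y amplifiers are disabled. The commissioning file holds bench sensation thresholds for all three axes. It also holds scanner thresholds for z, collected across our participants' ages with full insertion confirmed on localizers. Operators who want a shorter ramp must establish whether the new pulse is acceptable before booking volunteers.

1. Identify the driven axes. Bench limits are most misleading on the left-right axis, which can stimulate the face and whose threshold is particularly inflated by older volunteers or heads lying too far out. With x disabled, that concern does not apply, and the ordinary z check is sufficient.
2. Open the scanner fit for z. It already represents our participants and positioning, so no new threshold sessions are needed.
3. Read the pulse's rise time τ and amplitude G from zero to peak, because the fit uses that convention. Confirm that τ lies within the tested range, since the curve is unverified elsewhere.
4. Compute the median as G50 = −(β0 + β1τ)/β2, using the stored intercept, rise time coefficient, and amplitude coefficient, respectively. This must be recalculated because shorter ramps stimulate at lower amplitudes.
5. Approve the pulse if G falls below G50 by the lab's standard margin. The margin is needed because half of volunteers notice the median amplitude.
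6. Label the approval as z only, so that later users know its scope.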